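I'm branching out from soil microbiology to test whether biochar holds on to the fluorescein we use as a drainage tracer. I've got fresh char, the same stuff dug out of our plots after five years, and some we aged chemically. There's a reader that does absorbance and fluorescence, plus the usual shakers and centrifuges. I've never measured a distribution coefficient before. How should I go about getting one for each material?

Run a batch sorption test, shaking each char with fluorescein and measuring what remains dissolved.

1. Sieve the chars alike, remove adhering soil from the field material, and measure moisture on separate portions.

2. Use 5 mM calcium chloride or artificial drainage water, held at your field pH.

3. Run a pilot with 10, 50 and 200 mg in 20 mL of 1 mg/L dye, sampling at one, two and seven days. Choose a dose removing 20 to 80% and a time when uptake levels off.

4. Shake five concentrations spanning your field levels in triplicate, in the dark. Include dye-only and char-only controls.

5. Centrifuge, record the pH, and dilute samples and standards in pH 9 buffer, because fluorescence depends strongly on pH. Read near 490 nm excitation and 515 nm emission, keeping absorbance below 0.05.

6. Calculate uptake as the concentration drop times volume, divided by dry char mass. Uptake in mg/kg divided by final concentration in mg/L gives Kd in L/kg.

During the pilot, spike each char-only supernatant with dye, since leached organics can quench fluorescence and mimic sorption. Compare its blank-subtracted absorbance spectrum with a standard at the same pH too. Char aged with nitric acid can, even after washing, shed brown material that seems to bind some dyes and shift their bands, though fluorescein may be unaffected. If recovery is poor but the band is unchanged, make your standards in that extract. A blank cannot correct a shift, so if you see one, withhold that char's Kd until you have a validated method, such as HPLC with spike recovery.

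If Kd varies with concentration, fit a Freundlich isotherm and compare the chars at the same dissolved concentration. To see whether the dye stays put, resuspend the pellets in clean solution and measure its release.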